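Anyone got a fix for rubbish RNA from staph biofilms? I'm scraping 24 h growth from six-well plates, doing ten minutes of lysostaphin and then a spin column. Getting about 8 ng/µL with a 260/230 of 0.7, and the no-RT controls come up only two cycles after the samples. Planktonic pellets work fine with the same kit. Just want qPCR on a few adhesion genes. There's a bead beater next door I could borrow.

Your likeliest problem is poor lysis, since matrix shields cells from lysostaphin, so borrow the bead beater. There's also DNA contamination and probably guanidine carryover.

1. Pool three wells, scraping straight into RNAprotect, and pellet.
2. Beat in 1 mL TRIzol with 0.1 mm zirconia beads for three 40-second bursts, icing between.
3. Extract with chloroform, mix the aqueous phase with an equal volume of 70% ethanol, and load your column.
4. Add an extra wash and a dry spin, then elute in 30 µL.
5. Treat with DNase in solution, such as TURBO, for 30 minutes at 37 °C, then remove it.

Aim for no-RT controls at least five cycles later, ideally ten, repeating the DNase if needed. Don't chase the 260/230, which is unreliable at low concentrations. If yield stays poor, pool six wells.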